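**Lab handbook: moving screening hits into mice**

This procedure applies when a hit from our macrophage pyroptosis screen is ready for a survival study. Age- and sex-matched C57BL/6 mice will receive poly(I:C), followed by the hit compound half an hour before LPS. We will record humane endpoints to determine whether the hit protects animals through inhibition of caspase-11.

A rushed study can report a TLR4 blocker as a caspase-11 inhibitor. Despite priming, mice lacking TLR4 are protected at LPS doses under about 25 mg/kg, so rescue in that range fits either mechanism.

1. **Prime with 10 mg/kg low-molecular-weight poly(I:C) intraperitoneally.** This induces caspase-11 ahead of the challenge.

2. **Seven hours later, give 25 mg/kg LPS in PBS by the same route.** This is the critical choice, because primed *Tlr4*−/− mice succumb at this dose. Do not substitute microgram-per-kilogram LPS in Opti-MEM, which spares most *Casp11*−/− mice but requires TLR4.

3. **Qualify each new colony, LPS lot or schedule in small, matched groups.** The threshold was established in one C57BL/6 colony on one schedule and may move. Accept a dose when wild-type and *Tlr4*−/− mice consistently reach endpoints, at whatever pace, and *Casp11*−/− mice outperform wild type.

4. **Repeat at a higher dose if the *Tlr4*−/− group recovers.** If wild types succumbed, death depended on TLR4, although this does not reveal why. If they also recovered, the challenge was too weak. If no dose passes, do not infer the target from survival.

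5. **Power the study for partial rescue.** Roughly three-quarters of *Casp11*−/− mice still succumb. Compensate with group size, since reducing the LPS brings the ambiguity back.

6. **Run hit, vehicle and inactive analog in both wild-type and *Tlr4*−/− mice.** A compound that protects animals without TLR4 cannot be working solely by blocking it.

7. **Continue welfare scoring beyond 48 hours, and euthanize at the approved endpoints.** TLR4 accelerates death even at this dose, so an early finish can count late deaths as survivors.

8. **Obtain binding or enzyme data.** Excluding TLR4 leaves other targets open. Advance the hit as a caspase-11 inhibitor when these data and the knockout rescue agree.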